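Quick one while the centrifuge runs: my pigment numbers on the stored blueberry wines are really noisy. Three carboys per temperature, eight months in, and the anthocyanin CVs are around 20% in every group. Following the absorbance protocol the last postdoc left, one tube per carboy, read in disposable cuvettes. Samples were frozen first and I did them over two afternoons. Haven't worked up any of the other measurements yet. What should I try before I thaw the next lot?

My best bet is sample handling, especially precipitate from freezing, but with one tube per carboy you can't yet separate assay noise from real differences. Using today's leftovers, prepare five independent dilutions from one tube, and read one of them five times. A CV above about 5% across dilutions implicates the assay, while poor rereads point to the instrument or haze.

I'd check these in order:

1. Freezing can drop pigment out and leave concentration layers. Thaw completely in the dark, mix well, then spin identically, say five minutes at 10,000 g. Colored pellets mean lost pigment, so compare fresh and frozen wine from one carboy.
2. The signal may be small after eight months, particularly if your protocol subtracts two readings. Aim for an A520 of 0.2 to 1.0, subtract A700 for haze, pipette at least 100 µL, and keep cuvette orientation and fill consistent. If it subtracts sulfite-resistant color from total color in acid, a small remainder also magnifies modest carboy differences, so try the pH differential method on the same samples to see whether it scatters less.
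3. Timing or pH may have differed between afternoons. Plot your results by day and run order, check the pH of the diluted samples, and fix the wait before reading. For the pH differential method, use pH 1.0 and 4.5 and read at about 30 minutes.
4. The carboys may really differ, through headspace, seals or SO2. Suspect this if replicate dilutions agree and fresh samples rank the carboys the same way. Check airlocks and free SO2, and see whether the low ones are browner by A420/A520.

For the next lot, run triplicate dilutions in random order in one session, with a pooled control every ten samples. Average the triplicates, since your n is still three per temperature. If freezing is the culprit, switch to fresh samples where you can. If the monomeric signal is simply too low, use color density and bisulfite-resistant pigment, or send a subset for HPLC.

Before discarding anything, work up your other measurements, because the same carboys standing out there would point to real variation.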